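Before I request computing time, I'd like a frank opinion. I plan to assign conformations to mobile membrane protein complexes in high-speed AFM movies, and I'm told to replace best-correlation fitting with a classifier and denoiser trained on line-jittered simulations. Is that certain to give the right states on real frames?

No. In simulations of one membrane complex, motion between lines more than halves static fitting's exact-state accuracy, and the network largely prevents misassignment given the same simulator and structures. Its real-frame assignments agree with independent structural evidence, but only a few images from one condition support that.

Fit a few hundred known-state simulations of your complex, with and without realistic jitter. Expect neighboring states to blur first. If distinctions you need are lost, request the time, train with jitter covering your distortion, and check on held-out trajectories and two known real states. Then classify your frames and fit orientation to the denoised images.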